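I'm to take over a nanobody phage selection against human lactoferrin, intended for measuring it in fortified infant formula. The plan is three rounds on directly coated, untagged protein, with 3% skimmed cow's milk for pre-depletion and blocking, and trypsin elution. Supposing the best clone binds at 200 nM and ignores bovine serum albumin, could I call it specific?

Tag binders would be the usual worry, but this antigen has no tag. What bothers me is that I'd be crediting a subtraction step with a result nobody had measured. When a crude mixture holds a relative of the target, clones that recognise both can survive depletion, perhaps because the relative is masked there, or changes shape once purified and immobilised.

Cow's milk contains a little bovine lactoferrin, and albumin tells me nothing about that. I can only suspect cross-reaction in this system, but it would make us count cow protein as human.

So I couldn't claim specificity yet. Panning in milk doesn't ensure that milk binders are gone, which makes bovine lactoferrin my first control. I'll compare target and milk-only wells by phage ELISA each round, taking high background as a warning. Then I'll titrate both purified lactoferrins in the same orientation, in twofold steps from 10 µM to about 0.08 µM, and lower if they saturate. I'll report Kd(bovine)/Kd(human), where a value near one means no discrimination.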